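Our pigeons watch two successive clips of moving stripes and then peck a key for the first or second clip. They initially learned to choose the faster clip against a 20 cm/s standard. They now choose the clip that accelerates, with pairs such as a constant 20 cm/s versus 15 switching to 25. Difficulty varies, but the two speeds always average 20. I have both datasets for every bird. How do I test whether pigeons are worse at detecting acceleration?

Your accelerating clip is centred on the constant clip's speed. A pigeon could therefore earn its food by keeping its old rule and choosing whichever clip ends faster. In your example that means telling 25 from 20, a Weber fraction of 0.25. Dividing the whole jump by its initial speed would give 10/15, or 0.67, for the very same judgement.

Use (final speed − 20)/20 as the acceleration axis and (test speed − 20)/20 for the original task. Fit each bird's two accuracy curves, extract thresholds at one common accuracy, and divide the acceleration threshold by the original one. Put a confidence interval on that ratio. Whole jumps can go in a separately labelled table.

Under equal, independent Gaussian noise, a bird comparing final speeds should give 1, while a bird comparing the changes inside the clips should give about 0.71. Suspect a real acceleration cost when the interval lies above 1.

These thresholds cannot prove which rule a bird follows. To check whether it sees acceleration itself, give the clips widely and independently varied base speeds.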